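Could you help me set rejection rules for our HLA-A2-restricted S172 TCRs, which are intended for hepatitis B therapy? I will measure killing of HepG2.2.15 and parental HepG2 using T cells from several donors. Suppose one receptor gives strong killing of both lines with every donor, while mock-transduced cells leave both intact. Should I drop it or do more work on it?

Most people would drop it straight away, and they would be right. Extra targets are called for when a TCR fails to respond, since an S172 receptor can overlook HepG2.2.15 and still have antiviral activity elsewhere.

Your receptor would be killing parental HepG2, which contains no HBV. The quiet mock controls and the agreement between donors tie that killing to the introduced TCR. Recognition of another envelope-positive target would do nothing to remove this off-target activity. Record the reason, reject the construct, and continue with candidates that spare the parental cells.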